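Dear colleague,

Colonies on blood agar are a poor start for one bacterial mutant with a single respiratory oxidase. Moved directly into defined broth, they fail to grow. Passed first over a solid version of that broth, they grow almost normally. The reason is unknown, but evidently a test can reflect where an organism has just been. With that in mind, I turn to your proposal.

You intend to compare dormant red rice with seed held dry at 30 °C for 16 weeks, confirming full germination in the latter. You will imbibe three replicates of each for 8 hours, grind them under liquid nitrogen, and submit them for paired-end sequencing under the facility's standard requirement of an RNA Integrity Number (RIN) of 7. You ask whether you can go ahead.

Your imbibition dish is the common broth, and your two seed histories are the two agars. In red rice, the known consequence is a RIN of 8–9 for dormant seeds but only about 6–7 for afterripened ones, probably owing partly to storage damage. You could have all three treated samples refused and blame your technique.

The bacterium can be helped by an intermediate step, but don't expect a longer soak to help you. RIN stays low even after 8 days at 10 °C.

Please amend the plan first. Run a pilot with both groups extracted together, obtain the facility's agreement to values near 6, and choose one library method that tolerates them for all six samples. When the data arrive, don't simply correct for RIN, because it changes with dormancy status and the correction could take your signal with it.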